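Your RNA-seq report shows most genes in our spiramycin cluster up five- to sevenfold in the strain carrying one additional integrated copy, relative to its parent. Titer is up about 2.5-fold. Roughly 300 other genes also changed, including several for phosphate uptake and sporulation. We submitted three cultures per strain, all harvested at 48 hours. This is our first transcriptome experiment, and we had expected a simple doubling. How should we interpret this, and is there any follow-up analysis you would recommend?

A rise above twofold is plausible. Most likely, the extra copy also duplicates pathway activators, which then drive both clusters harder. The integration site may also favor expression, though not in every strain. Titer commonly rises less than transcripts because precursors become limiting.

However, the phosphate and sporulation changes suggest that the strains were at different growth stages at 48 hours. Spiramycin genes switch on as growth slows, so a small timing shift could inflate the ratio and explain many of the other 300 genes.

I would follow up in this order:

1. In the existing data, check that replicates group together by principal component analysis, and whether the activators srmR (srm22) and srmS (srm40) rose. Coordinated changes in ribosomal, PhoP-regulated and developmental genes would support a timing difference.
2. Confirm copy number by qPCR or ddPCR on genomic DNA, since vectors sometimes integrate in tandem or at secondary sites.
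3. Sample three cultures per strain at 24, 36, 48 and 72 hours, including an empty-vector control. Measure biomass, residual phosphate, titer and a few cluster transcripts by RT-qPCR. A gap that persists at matched growth stages indicates stronger expression, whereas shifted curves indicate earlier onset.
4. If you want to credit copy number, delete the native cluster from the engineered strain, since higher transcripts fit either dosage or location. A titer that falls to the empty-vector level supports dosage, whereas one that stays high points to the new context.

Freeze spare pellets at each time point so that you can sequence the best-matched samples later. Until then, report the 300 genes as associated changes rather than direct targets.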